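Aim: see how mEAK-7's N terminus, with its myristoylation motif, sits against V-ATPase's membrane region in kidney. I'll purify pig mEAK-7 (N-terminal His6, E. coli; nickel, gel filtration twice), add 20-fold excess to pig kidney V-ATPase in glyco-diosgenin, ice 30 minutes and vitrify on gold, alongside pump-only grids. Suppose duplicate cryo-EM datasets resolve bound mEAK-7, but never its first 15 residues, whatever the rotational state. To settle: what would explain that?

In kidney, mEAK-7's initiator methionine would be removed and the exposed glycine myristoylated. Ordinary E. coli has no N-myristoyltransferase, and your N-terminal His6 blocks that glycine anyway. Nothing in purification or incubation on ice adds the lipid, so the protein reaches the pump without its anchor. Glyco-diosgenin also replaces most of the bilayer it would enter. An unanchored tail will probably stay mobile and average away in every rotational state, while any copurifying native mEAK-7 is swamped.

Could the tag or 20-fold excess force binding at a false site? That is unlikely, because the folded domains supply the binding interface, and nonspecific contacts rarely yield one well-resolved pose. The body's position is probably sound.

The likeliest explanation for the missing 15 residues is therefore your tagged, unmyristoylated construct, and their absence cannot tell you whether the native terminus is ordered or contacts the membrane region. Use a C-terminal tag with the native Met-Gly start, coexpress N-myristoyltransferase with myristate supplied, and confirm modification by intact mass. Then compare modified and unmodified protein on V-ATPase in nanodiscs or native vesicles. The anchored tail may still prove flexible, but that experiment would actually test it.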